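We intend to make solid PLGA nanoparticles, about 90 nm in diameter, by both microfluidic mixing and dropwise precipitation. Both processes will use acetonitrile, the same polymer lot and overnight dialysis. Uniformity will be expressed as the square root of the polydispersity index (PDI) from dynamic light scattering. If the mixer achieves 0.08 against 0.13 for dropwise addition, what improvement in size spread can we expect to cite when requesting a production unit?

No particle's size is actually observed in this comparison. The spread is deduced from a slight bend in an averaged curve, and the largest particles have most influence over that curve. Any estimate obtained this way may move with a sparse tail of oversized material while responding little to changes among the smallest particles.

Block copolymer vesicles offer a warning, probably on this account: their PDIs can rank similar batches in reverse, and no fixed factor converts √PDI into their radius spread. I can't transfer the size of those errors to solid PLGA, but the measurement is the same. Dropwise addition might give a tight population with occasional aggregates, and the mixer a wider one rich in fines. You would then be buying equipment for a benefit that it doesn't deliver.

Promise no figure yet, since crossing below 0.1 doesn't prove narrowness and even the direction of the difference is unsettled. Image both products by transmission electron microscopy, looking for fines and fused particles. Obtain small-angle X-ray scattering from dilute dispersions, fit a solid-sphere model with instrumental smearing, and compare the radius standard deviations relative to their means. If the request must go in sooner, give the z-average and PDI, and state that uniformity and ranking remain unestablished.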